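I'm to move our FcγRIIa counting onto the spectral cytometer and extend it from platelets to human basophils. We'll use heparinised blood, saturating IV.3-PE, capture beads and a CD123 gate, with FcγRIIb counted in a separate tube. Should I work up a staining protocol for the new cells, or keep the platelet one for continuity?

I'd be carrying a saturating probe onto cells that bear a close relative of its target. Enough probe to fill the favoured sites can also fill weaker ones, which matters when those are plentiful. Platelets lack FcγRIIb, but basophils have roughly ten times more IIb than IIa, so I suspect I'd overcount. Spectral unmixing can't tell which receptor holds the PE.

A new protocol, then, since saturating IV.3 can bind IIb. Every IIa tube gets cold azide buffer, a validated Fc block, and 15 minutes with unlabelled aglycosylated anti-IIb clone 2B6 at 10 µg/mL. IV.3 follows without a wash. The IIb tube gets no blocking 2B6. Labs disagree about this cross-reaction, so I'll run unblocked comparisons on our instrument. With 2B6, B cells should drop to near background while monocytes hold steady.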